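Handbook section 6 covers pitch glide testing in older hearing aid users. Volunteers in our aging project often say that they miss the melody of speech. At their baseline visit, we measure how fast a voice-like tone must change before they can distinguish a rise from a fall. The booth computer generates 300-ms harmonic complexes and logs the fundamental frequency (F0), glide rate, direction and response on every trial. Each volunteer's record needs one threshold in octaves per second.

1. Use three-sound odd-one-out trials. Asked whether a single glide went up or down, people lean toward "up" for high sounds and "down" for low ones. Varying F0 leaves this habit intact, and it can move an adult's accuracy by tens of percentage points. Even steep falls get called "up" when they start high.

2. Draw one base F0 from 100–150 Hz per trial, and make both directions cover base to base × 2^(rate × 0.3). This shared range matters most, because it leaves no sound higher overall than another.

3. Present a reference of random direction, then its duplicate and its reversal in random order, separated by 300 ms. Ask which of the last two was different. Vary levels by only ±3 dB, since conspicuous loudness draws responses.

4. Train at 11 octaves/s until 16 of 20 answers are right. After several failed blocks, try 21, then stop, because steeper glides largely leave the range of temporal pitch.

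5. Mix rates doubling from 0.17 to 11 octaves/s, giving ten trials per rate and direction. Then move the range to surround the volunteer's transition, since individuals differ widely.

6. Fit Weibull functions of log rate for each target direction, weighted by trial count. Use Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses, so that an imperfect plateau does not distort the curve.

7. Record the rate where d′ = z(P_rising) + z(P_falling) reaches 0.77, with z the inverse normal function, and state this convention. Stricter criteria sit too near the plateau. Enter "unmeasurable" if there is no crossing.

8. Graph each direction's accuracy against base F0 and rate. Opposing F0 trends, or more errors on steeper falls, expose answers based on height. These settings rest on limited evidence from other populations, so always look.

9. Describe the result as discrimination, because spotting a mismatch does not require knowing its direction.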